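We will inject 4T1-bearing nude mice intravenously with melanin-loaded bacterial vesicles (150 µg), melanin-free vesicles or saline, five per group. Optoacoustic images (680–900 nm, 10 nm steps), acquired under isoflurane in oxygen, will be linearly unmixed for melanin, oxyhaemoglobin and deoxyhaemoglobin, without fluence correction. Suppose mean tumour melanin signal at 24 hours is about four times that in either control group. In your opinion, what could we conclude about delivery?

Let's list what reaches the tumour and what else each ingredient does. The vesicles carry melanin, but their bacterial lipids also provoke inflammation, which can damage tumour vessels and leave pooled, deoxygenated blood. That matters because melanin and deoxyhaemoglobin both absorb less towards longer wavelengths over much of our range, so unmixing could assign some blood to melanin.

How much would we need? The loaded vesicles would have to generate about four times the false signal of the empty ones. Yet the empty vesicles bring essentially the same inflammatory material, and they read about the same as saline. Ordinary 4T1 hypoxia is present in all three groups. Deoxyhaemoglobin also has a feature near 760 nm that melanin lacks, and our 10 nm steps resolve it. Cross-talk may well explain the control background, but it is unlikely to explain the excess. We can check the haemoglobin maps and difference spectrum in the data we already have.

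Then we have the anaesthetic, the oxygen and the overlying tissue. Isoflurane changes perfusion, oxygen raises blood saturation, and skin and blood filter the light unevenly across wavelengths. Without fluence correction, these distort the unmixed amplitudes. But the groups share those conditions, and 4T1 cells make no melanin themselves. We would need a large, systematic difference in tumour depth or oxygenation to manufacture a fourfold contrast, and nothing here suggests one.

We can therefore reasonably conclude that the loaded vesicles delivered melanin to the tumours, where it was detectable at 24 hours. The fourfold figure is a signal ratio over background, so it does not give us a concentration or a percentage of the injected dose. Nor does it establish that the vesicles remain intact, enter tumour cells, or favour tumour over liver and spleen.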